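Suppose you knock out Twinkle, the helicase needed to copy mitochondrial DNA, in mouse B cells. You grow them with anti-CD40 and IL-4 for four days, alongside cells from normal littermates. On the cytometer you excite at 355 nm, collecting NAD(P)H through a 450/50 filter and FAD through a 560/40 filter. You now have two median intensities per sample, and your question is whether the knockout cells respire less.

Most of you will calculate FAD/(NAD(P)H+FAD) and predict a drop, because you have seen cyanide make NADH accumulate. Yet these knockouts may well come out higher. Why? Healthy B cells build up NAD(P)H as they activate. Cells with this enduring defect can stay close to where they began, with FAD unchanged or increased. Their denominator is smaller even as they consume less oxygen.

You need three things to interpret that number. First, run resting cells of each genotype, so that you can see whether the buildup occurred. Second, give aliquots 45 to 60 minutes with and without glucose, and read them at the same temperature. Mutants leaning on glycolysis can be especially sensitive to sugar. Third, and above all, challenge them with oligomycin, titrated around 10 micromolar, and watch NAD(P)H to its plateau. Respiring cells get brighter. A high ratio with almost no response suggests defective respiration, which you then confirm by oxygen uptake.

The evidence here is thin, and laboratories disagree, so test the direction and size of the shift in your own cultures.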